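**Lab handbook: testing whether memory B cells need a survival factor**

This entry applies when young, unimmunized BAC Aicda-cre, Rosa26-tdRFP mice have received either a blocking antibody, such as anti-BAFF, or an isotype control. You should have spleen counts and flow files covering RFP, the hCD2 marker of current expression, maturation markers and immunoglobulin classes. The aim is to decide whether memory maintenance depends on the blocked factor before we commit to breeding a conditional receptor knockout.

1. **Establish what the labeled cells are before comparing groups.** Cre can act during development, producing RFP⁺hCD2⁻ naive cells that pass a CD93⁻ gate. A treatment that kills naive cells can then appear to erase memory.

2. **Calculate T2 labeling divided by mature non-germinal-center labeling in each control mouse.** This approximates the developmental share, and values near one mean it dominates. Use controls because the estimate assumes stable labeling and equal survival, which blockade may disturb. Do not borrow a published value, as laboratories disagree.

3. **Compare absolute numbers of independently identified memory cells.** Within mature CD38⁺GL7⁻RFP⁺hCD2⁻ B cells, count IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺. Percentages mislead when naive cells disappear.

4. **Analyze IgM⁺ memory separately.** Exclude marginal zone cells and require CD73, CD80 or PD-L2. Note that some true memory is omitted, which is the price of keeping naive cells out.

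5. **Base the breeding decision on these counts.** A fall in total RFP⁺ cells alone does not show that memory needs the factor.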